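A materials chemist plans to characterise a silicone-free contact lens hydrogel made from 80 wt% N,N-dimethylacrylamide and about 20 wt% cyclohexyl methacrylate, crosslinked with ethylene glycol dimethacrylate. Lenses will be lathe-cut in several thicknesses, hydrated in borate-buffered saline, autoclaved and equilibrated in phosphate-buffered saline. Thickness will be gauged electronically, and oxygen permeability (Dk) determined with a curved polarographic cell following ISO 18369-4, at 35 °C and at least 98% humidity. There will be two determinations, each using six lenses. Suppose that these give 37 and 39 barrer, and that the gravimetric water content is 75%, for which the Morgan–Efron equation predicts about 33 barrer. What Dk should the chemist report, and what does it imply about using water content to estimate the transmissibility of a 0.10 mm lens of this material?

The two determinations average 38 barrer, about 15% above the prediction, so I wonder whether the instrument reads high. Edge diffusion inflates polarographic values and boundary layers depress them, but the ISO procedure corrects for both, using the thickness series for the latter, and calibrates against reference lenses. A residual bias of several percent is plausible and wouldn't show in the agreement between runs. That could explain part of the gap, but it would take a much larger error to change my practical reading.

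I also ask how sharp the prediction is. Morgan–Efron is an empirical fit across different hydrogels, and about four percentage points more water would give 38 barrer. Blotting error and ordinary scatter between polymers could cover much of that difference. Nothing in this composition offers a silicone-like pathway, so I expect oxygen to travel mainly through the water.

I would report a Dk of about 38 barrer at 35 °C, giving both determinations and the corrections used. At 0.10 mm, Dk/t is about 38 × 10⁻⁹ (cm/s)(mL O₂/(mL·mmHg)), against 33 × 10⁻⁹ from water content. Water content therefore gives a reasonable first estimate, about 13% low here. I would use the measured value for specifications, without claiming unusual permeability.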